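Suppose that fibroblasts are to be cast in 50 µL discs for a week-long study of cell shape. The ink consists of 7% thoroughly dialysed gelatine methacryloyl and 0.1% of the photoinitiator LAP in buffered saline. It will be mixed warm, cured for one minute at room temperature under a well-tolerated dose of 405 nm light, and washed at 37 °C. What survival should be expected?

Any brief cure around living cells raises the question of what remains unreacted, because setting can precede the end of the reaction by a wide margin. When the remainder is a small toxic monomer such as dimethylacrylamide, warm handling kills many cells, probably by hastening its uptake.

That injury requires such a monomer, and the ingredient list contains none. Unreacted groups here are attached to large gelatine chains, and dialysis has removed the small by-products of their preparation. The initiator is at a concentration routinely used with cells.

Most of the fibroblasts should therefore survive, with spreading developing over the following days. Cure at room temperature, wash in warm medium, and transfer the discs directly to the incubator.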